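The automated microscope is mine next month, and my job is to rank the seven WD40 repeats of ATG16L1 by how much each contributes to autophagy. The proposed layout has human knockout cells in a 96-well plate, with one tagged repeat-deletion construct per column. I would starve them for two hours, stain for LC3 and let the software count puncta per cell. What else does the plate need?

It needs a column lacking the whole domain. LC3 puncta depend on lipidation, and in reconstituted HeLa knockouts, taking out one repeat essentially abolishes canonical lipidation while taking out all seven allows it. Seven dark columns would tempt me to call seven repeats essential, when an incomplete propeller may simply misfold.

My two-hour snapshot is also a problem. Whole-domain deletion delays induced autophagy by hours, so that control could look dead early and normal late. It lowers basal protein turnover too, which a puncta count won't measure.

I'll make stable lines and add full-length, parental and knockout wells, then fix plates at 0, 1, 3, 6, 9 and 12 hours. Azidohomoalanine pulse-chase on unstimulated cells will cover turnover. Since labs differ in their results here, I'll check my lines with ATG16L1 and LC3-II blots at 0, 1 and 6 hours of starvation, with and without bafilomycin.

I expect late puncta without the domain and almost none in the repeat mutants. If so, I'll report kinetics and turnover for each construct and abandon the ranking.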